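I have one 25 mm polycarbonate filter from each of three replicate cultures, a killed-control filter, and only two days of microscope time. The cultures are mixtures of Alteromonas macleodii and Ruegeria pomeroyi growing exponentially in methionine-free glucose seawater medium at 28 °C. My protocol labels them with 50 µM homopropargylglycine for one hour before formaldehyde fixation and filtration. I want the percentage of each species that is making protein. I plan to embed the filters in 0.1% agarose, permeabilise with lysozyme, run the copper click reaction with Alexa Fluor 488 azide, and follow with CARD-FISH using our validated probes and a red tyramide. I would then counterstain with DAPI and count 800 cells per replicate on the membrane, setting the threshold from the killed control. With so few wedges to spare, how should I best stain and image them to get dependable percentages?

An hour in 50 µM homopropargylglycine, with no methionine competing, should label exponentially growing cells strongly. Polycarbonate can hold dye and add background, but I expect your cells to stand well above it. Transferring them to glass would cost time and might lose one species preferentially, so I see little reason to leave the membrane. The thin agarose coat should help retain both.

The click mixture needs some thought, because copper and ascorbate generate oxidants that can damage the rRNA your probes must find. Leftover copper could also react with the peroxide in the tyramide step. Still, growing cells contain plenty of ribosomes and CARD amplifies the signal, so a properly chelated, well-washed reaction should leave identification intact. Alexa Fluor 488 is covalently attached and should tolerate hybridisation and the dilute peroxide used for amplification. I would not reverse the order on those grounds.

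Bright red tyramide could leak into the green channel, but your killed control, taken through the same staining, should reveal that along with nonspecific azide binding.

DAPI is the less obvious risk. Ultraviolet exposure can convert it to a form that is excited by blue light and emits green, just where you score protein synthesis. If you find and focus each field under DAPI, inactive cells may acquire a green signal before you photograph them. The killed control only corrects for this if its DNA staining and ultraviolet dose match, which is unlikely with manual focusing. The two species may also differ in DNA per cell, so the error need not be equal. Strongly labelled cells would be unaffected, but the dim minority determines how far your percentages fall below 100.

I am fairly confident your staining order will work, so keep it and count on the membrane, with two precautions. Run the click reaction with a protective ligand such as THPTA and wash the copper out thoroughly before hybridisation. Then focus in red and record green before any ultraviolet exposure, taking DAPI last and moving well clear of the illuminated area for the next field. Use that sequence with fixed exposures for the killed control too, and count from the saved images.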